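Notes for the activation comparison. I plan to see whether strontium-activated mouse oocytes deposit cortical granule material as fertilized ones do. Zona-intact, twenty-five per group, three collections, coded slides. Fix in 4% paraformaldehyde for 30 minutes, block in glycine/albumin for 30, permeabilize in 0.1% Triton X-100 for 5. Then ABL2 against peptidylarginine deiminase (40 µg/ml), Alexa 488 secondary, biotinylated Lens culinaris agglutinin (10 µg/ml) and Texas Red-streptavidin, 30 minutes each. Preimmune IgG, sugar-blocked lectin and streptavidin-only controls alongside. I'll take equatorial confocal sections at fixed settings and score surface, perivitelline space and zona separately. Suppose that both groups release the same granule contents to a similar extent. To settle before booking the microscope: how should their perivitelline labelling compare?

If I ended up with a misleading comparison despite clean controls, I would look first at the Triton step. My controls establish that the labelling is specific, but they cannot tell me whether the material stayed where the oocyte put it. Could detergent wash out the perivitelline deposit? It would have to remove most of it, or remove it unequally between groups. By then I have crosslinked it for 30 minutes in 4% paraformaldehyde, and the granule material forms a matrix enclosed by the zona. Five minutes in 0.1% Triton mainly disturbs lipids. Some soluble material may be lost, but the same contents should suffer similar losses in both groups.

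Permeabilization also exposes unreleased granules and cytoplasmic PAD, which I could mistake for surface label. That matters just beneath the membrane, where confocal resolution cannot cleanly separate inside from outside. It matters much less in the perivitelline space, which I can score in equatorial sections wherever there is a clear gap between oocyte and zona. A few unpermeabilized oocytes would help with the surface score, but the perivitelline comparison does not depend on them.

I therefore expect similar perivitelline labelling in the two groups, comparing each probe with itself at matched times after activation or fertilization. Strontium triggers calcium oscillations that drive the same exocytosis, and both groups keep the zona that retains the released material. The lectin and ABL2 patterns need not match each other, since they recognise different components, but each should look alike across groups. I can book the microscope as planned.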